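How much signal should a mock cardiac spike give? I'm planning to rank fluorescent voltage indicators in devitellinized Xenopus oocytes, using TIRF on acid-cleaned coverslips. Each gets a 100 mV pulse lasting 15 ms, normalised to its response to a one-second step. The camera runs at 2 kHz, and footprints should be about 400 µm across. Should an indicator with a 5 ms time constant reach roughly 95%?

Undersampling is the usual concern with short pulses, but thirty frames per pulse is plenty.

Your calculation assumes, though, that a surface lying against an insulator receives the same waveform as the rest of the cell. Membrane is a capacitor, and when its only connection to the bath is a very narrow cleft, it fills slowly through a large resistance. A short pulse can end before it has finished.

Bare oocyte membrane seals to clean glass in just this way. For your footprint, an illustrative 5 nm gap gives a charging time near 10 ms, and membrane folds lengthen it. The electrodes won't reveal the delay. Expect well under 95%, with your fastest indicators bunched together because all are waiting for the same voltage. You could discard an excellent one as mediocre.

The underside needs a hydrated, conductive polymer layer that props the gap open while keeping the membrane within the roughly 100 nm evanescent field. Blocking with BSA adds only a few nanometres. High-molecular-weight polyethylenimine does the job, although a polycation might seem the last thing to try. Cover freshly cleaned glass with the 750 kDa form, at about 8.6 mg/mL in recording saline, for 30 minutes. Rinse extensively, leave the chamber filled and lower the peeled oocyte in.

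Then compare coated and bare glass using the fast dye di-8-ANEPPS. You want underside charging in about a millisecond, so adjust the coating or shrink the footprint if it's slower. Submillisecond clamping isn't established on this cushion, so confirm the fastest indicators by cut-open voltage-clamp fluorimetry.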